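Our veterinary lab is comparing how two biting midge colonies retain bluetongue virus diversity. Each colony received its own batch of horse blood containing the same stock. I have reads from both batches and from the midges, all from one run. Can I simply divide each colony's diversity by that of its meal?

Your denominators come from RNA exposed to blood, where guanine may oxidize and yield false G>U calls. Unequal damage between batches could mimic a colony difference. This is inferred from limited mosquito data, so check yours.

At matched depth, compare all twelve substitutions across meals and midges, keeping G>U separate from C>A. For each X>Y, divide Y bases at consensus X sites by total depth there. If only meals show excess rare G>U, use an unaffected batch or sequenced stock as the baseline. If spectra match, divide as planned.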